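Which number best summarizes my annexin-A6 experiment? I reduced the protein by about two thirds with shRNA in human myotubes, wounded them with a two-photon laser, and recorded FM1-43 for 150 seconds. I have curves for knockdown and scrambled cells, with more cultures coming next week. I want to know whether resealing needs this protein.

Best answer: People usually count plateaus as resealing, but partial knockdown can leave about half the traces unclassifiable, concealing failures. Next week, photograph and number your targets on gridded glass, then return an hour after wounding. Compare missing wounded cells divided by all wounded cells between groups, whatever their traces showed. Since annexin-depleted myoblasts may not fuse, add the shRNA about eight hours into differentiation. Experience elsewhere is mixed, so check that loss reflects death in your hands: unwounded neighbors should stay attached, and remaining cells should pass a viability stain.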